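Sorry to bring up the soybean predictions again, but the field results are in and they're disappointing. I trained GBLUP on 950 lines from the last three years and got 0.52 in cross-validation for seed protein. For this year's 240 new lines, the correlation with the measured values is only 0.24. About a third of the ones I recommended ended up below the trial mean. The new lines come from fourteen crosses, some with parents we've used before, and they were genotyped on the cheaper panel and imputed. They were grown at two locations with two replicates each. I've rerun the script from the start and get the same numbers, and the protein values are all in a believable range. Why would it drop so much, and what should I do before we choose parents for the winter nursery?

Most likely the 0.52 was optimistic. Random cross-validation puts siblings in both training and test sets and takes credit for differences between families, whereas your new lines come from new crosses in a new year. A drop to 0.24 is quite plausible, and at that correlation you'd expect about a third of your picks to fall below the mean.

To check, predict your latest training year from the earlier two, and also leave out whole families, using phenotypes adjusted for trial effects. If you get around 0.25 to 0.35, you have most of your explanation. Better prediction in crosses with familiar parents would support this, though about 17 lines per cross is too few to judge them individually.

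Next I'd suspect the cheaper panel. Confirm that both datasets count the same allele at each marker, since a mismatch survives any rerun. Then mask some training lines down to the cheap panel, impute them without their own full genotypes in the reference, and compare predictions. If these correlate below about 0.95, genotype the parents at full density and reimpute by family, or fall back on the markers both panels share.

The trial itself also limits the correlation. Divide 0.24 by the square root of the line mean heritability to estimate accuracy, which would be about 0.31 at a heritability of 0.6. If the locations agree poorly, look at field trends and genotype by location effects, and check whether the NIR calibration changed.

For the nursery, fix any genotype problems and retrain on all 1,190 lines, fitting trial effects and weighting records by their precision. Choose on the updated breeding values, which should be considerably better now that the candidates have their own records. I'd take 10 to 15 parents across several families, using an index with yield and oil because both tend to fall as protein rises. If time runs out, combine each line's measured protein with its family mean.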